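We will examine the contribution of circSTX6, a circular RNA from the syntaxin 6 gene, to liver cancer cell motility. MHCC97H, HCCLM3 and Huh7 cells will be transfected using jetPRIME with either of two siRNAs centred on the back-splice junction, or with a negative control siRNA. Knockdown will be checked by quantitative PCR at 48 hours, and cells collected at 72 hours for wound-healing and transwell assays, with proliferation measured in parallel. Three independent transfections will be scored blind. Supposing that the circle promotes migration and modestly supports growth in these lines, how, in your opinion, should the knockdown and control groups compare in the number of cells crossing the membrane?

Let's start with what we count: cells on the underside of the membrane. That number depends on how many live cells we load, how readily they cross, and whether they divide during the assay.

Suppose the circle had no effect on movement. Could slower growth alone lower the count? We collect at 72 hours and reseed equal viable numbers, so earlier growth differences drop out. Over a roughly one-day assay, a modest growth defect might lower counts by something like 10%, and our parallel proliferation measurement lets us size that. It would explain only a small difference.

Could we be silencing linear STX6, which itself affects trafficking and migration? Each junction-centred siRNA matches the linear message over only about half its length, so efficient cleavage is unlikely, and we can confirm that in the same qPCR. Knockdown should also persist through an assay begun at 72 hours.

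So we expect fewer cells to cross with either siRNA than with the negative control in all three lines, with the reduction broadly following knockdown efficiency and exceeding what the modest growth effect explains. Wounds should close more slowly too.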